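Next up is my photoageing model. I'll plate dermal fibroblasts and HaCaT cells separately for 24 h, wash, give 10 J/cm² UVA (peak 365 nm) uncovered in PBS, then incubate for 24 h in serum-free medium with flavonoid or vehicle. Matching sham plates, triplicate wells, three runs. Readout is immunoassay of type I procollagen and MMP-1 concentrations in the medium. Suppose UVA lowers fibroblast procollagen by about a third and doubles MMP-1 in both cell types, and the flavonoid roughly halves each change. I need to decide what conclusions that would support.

Concentration in the medium reflects both cell number and output per cell, so I first ask whether UVA could simply be killing fibroblasts. Explaining the procollagen fall would require losing about a third of them. A dose of 10 J/cm² near 365 nm in PBS is usually mild for these cells, so I'd expect considerably less. Cell loss alone also wouldn't double MMP-1, which is largely made on demand. Likewise, a flavonoid that merely changed cell number would move both proteins in the same direction, whereas this one raises procollagen and lowers MMP-1. Modest loss could alter the percentages, and an endpoint cell count would refine them, but it wouldn't produce this pattern.

Then I go through the exposure itself. Washing and using PBS removes most of the riboflavin and other medium components that generate peroxide under UVA. Removing the lid avoids filtering by plastic but allows evaporation, while time in PBS can loosen attachment and serum withdrawal changes baseline secretion. Matching shams share these stresses, apart from lamp heating, which would have to be substantial to account for the response. The solvent is covered by the vehicle wells.

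Could the flavonoid create an artificial rescue? It is added afterwards, so it cannot screen the light. General interference with the immunoassays is also a poor explanation for opposite shifts, particularly if the compound is washed away before detection.

I would conclude that UVA lowers fibroblast procollagen release and raises MMP-1 release in both cell types, and that treatment with the flavonoid afterwards attenuates each change by about half. That supports partial correction of acute photoageing-related markers in culture, with the procollagen claim confined to fibroblasts. It doesn't establish the mechanism, MMP-1 enzyme activity, collagen deposition or protection of intact skin.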